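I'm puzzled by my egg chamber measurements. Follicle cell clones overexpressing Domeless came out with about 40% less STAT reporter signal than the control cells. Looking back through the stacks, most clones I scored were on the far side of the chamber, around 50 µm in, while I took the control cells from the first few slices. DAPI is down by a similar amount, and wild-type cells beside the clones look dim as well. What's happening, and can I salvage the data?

This is almost certainly signal loss with depth, since DAPI and wild-type neighbors are dim too. You can probably salvage the stacks.

1. Subtract background, then divide each clone's reporter signal by that of adjacent wild-type cells at the same depth. Match anterior-posterior position and stage, because STAT activity peaks near the poles.
2. Check that the equivalent DAPI ratio is near one, and exclude pairs whose control signal approaches background.
3. Average the ratios per egg chamber and compare across females.

If the deep signal is too weak, reimage clones on the coverslip side with mountant matched to your immersion medium. Any remaining reduction could be real, as excess Domeless can act as a dominant negative. Compare with marker-only clones to confirm.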